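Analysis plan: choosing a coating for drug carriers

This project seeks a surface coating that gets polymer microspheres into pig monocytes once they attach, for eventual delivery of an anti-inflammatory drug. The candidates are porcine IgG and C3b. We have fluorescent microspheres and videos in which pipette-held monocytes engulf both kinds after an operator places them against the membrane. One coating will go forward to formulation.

Selection will rest on uptake in shaken suspensions, because pipette delivery can make a weak opsonin look strong. That concern comes from neutrophils and needs checking here. The videos will inform mechanics only.

Using matched coating densities below saturation, we will incubate, chill, split and quench external fluorescence in one half. Within each animal, coatings will be ranked by (Q/U − r)/(1 − r). Q and U are quenched and unquenched background-subtracted means across all monocytes, and r is the corresponding ratio for free microspheres. This assumes uptake preserves brightness. Confocal imaging will verify particle location.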